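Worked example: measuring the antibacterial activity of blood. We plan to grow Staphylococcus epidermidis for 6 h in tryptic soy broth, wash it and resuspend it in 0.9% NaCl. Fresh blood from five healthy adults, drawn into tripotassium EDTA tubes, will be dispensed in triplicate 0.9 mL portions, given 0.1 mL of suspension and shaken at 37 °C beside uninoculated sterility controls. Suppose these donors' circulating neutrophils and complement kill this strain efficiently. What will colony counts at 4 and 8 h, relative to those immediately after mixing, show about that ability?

The counts will not reveal the donors' killing ability, because the anticoagulant disables it. EDTA, at roughly 4–5 mM in a filled tube, chelates the calcium and magnesium needed for complement activation and efficient neutrophil phagocytosis. The rapid immune killing expected of this blood will therefore be largely absent.

Counts at 4 and 8 h may stay near the starting value or drift. Even a decline could not be credited to immunity, since EDTA itself inhibits staphylococci by withholding metals. The sterility controls detect neither effect.

Draw the blood into hirudin, or low-dose heparin, instead, and include bacteria in heat-inactivated plasma as a growth control. Efficient killing should then appear as a steep fall in counts.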